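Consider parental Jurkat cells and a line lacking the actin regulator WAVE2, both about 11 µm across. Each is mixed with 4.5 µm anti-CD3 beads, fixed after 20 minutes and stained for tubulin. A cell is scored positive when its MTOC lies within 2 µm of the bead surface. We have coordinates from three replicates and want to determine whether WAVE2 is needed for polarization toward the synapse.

These beads are small enough for Jurkat cells to engulf, so each distance can arise from two geometries.

Treat the cell as a sphere of radius 5.5 µm, with a volume near 700 µm³. Ignore the nucleus and place the MTOC randomly. It scores positive within 2.25 + 2 = 4.25 µm of the bead's center.

For a bead touching the outside, that zone includes roughly 30 µm³ of the cell, giving a chance rate near 4%. For a bead just inside the membrane, it includes roughly 190 of the 650 µm³ available, or about 30%.

If a fraction f of cells have internalized their bead, then:

Chance rate ≈ 0.04(1 − f) + 0.30f.

Uptake alone can therefore raise the score severalfold, and losing an actin regulator could change f. Replicates repeat this bias, while non-activating beads may be engulfed less and fail to reveal it. This is a geometric estimate, and neither f nor the real bias is established. Engulfed beads also do not exclude true polarization.

Dropping affected cells selects a possibly atypical subset when f is large. The solution is to make f zero by using a flat stimulus.

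1. Treat glass chambers with anti-mouse IgG at 25 µg/ml for one hour at 37°C.
2. Bind mouse anti-CD3 to cells at 1 µg/ml for 20 minutes on ice.
3. Plate them for 15 minutes at 37°C and fix in warm 4% paraformaldehyde.
4. Permeabilize and label with phalloidin and rabbit anti-tubulin, since an anti-mouse secondary would detect the stimulus.
5. Image random fields in roughly 0.2 µm slices, scoring every cell and at least 70 per condition.
6. Require the MTOC to be central and at the glass in both xz and yz.
7. Derive any cutoff from a non-activating adhesive surface, and report MTOC height over cell height to allow for spreading.

To interpret the bead experiment, measure f using z-stacks with a membrane marker. If it is small, the confirmed external contacts remain usable.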